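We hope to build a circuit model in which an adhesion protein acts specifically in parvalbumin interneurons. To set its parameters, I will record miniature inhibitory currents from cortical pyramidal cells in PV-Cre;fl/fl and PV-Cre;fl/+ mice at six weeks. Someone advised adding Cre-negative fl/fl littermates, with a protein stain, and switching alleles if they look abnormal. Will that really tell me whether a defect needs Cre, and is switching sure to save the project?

Yes, those littermates directly test whether the defect needs Cre. Switching alleles is a sensible first attempt if they are affected, but success is not assured, and the replacement would need the same examination.

Your original pair cannot answer the question, because a floxed allele that fails everywhere would also make homozygotes differ from heterozygotes. This happens with a mouse Lhx5 allele, which causes null-like forebrain defects without recombination despite intronic loxP sites and cassette removal. The evidence comes from that single allele, so let your own animals decide for yours.

1. Breed four groups of littermates: wild-type or fl/+, Cre-negative fl/fl, Cre;fl/+ and Cre;fl/fl.

2. Record from the same area and layer at the same age, interleaving genotypes without knowing which is which. Summarise event frequency and amplitude by mouse. Include enough mice to resolve an effect of the size your model needs, since a noisy, nonsignificant difference does not establish normality.

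3. Stain for the adhesion protein in that cortical area in every group. Check that the interneurons are still there, and go to an earlier age if they are being lost. Detectable mRNA is no evidence that the protein is being made.

4. Compare Cre-negative homozygotes with the normal controls before looking at anything else. If they differ, assay for the deleted allele, which can arrive through the germline of the Cre parent.

5. If they are affected and carry no deletion, report the allele's own impairment. Only an extra deficit in Cre;fl/fl mice can then be assigned to recombination.

If the two homozygous groups have the same deficit, keep these recordings out of an interneuron-specific model. Try the other allele or a rescue restricted to those cells, and sequence the present allele and its cDNA before designing a new one. If protein and currents are normal without Cre, use the deficit unique to Cre;fl/fl mice to fit your model.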